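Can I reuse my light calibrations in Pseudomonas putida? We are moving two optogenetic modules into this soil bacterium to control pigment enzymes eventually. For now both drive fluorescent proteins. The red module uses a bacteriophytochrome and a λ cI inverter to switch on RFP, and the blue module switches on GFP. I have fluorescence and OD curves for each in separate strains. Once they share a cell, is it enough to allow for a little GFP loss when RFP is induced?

Base your prediction on how much cI each condition produces, and test it against a version without the inverter. With red off, RFP is dark because the cells are making repressor. That can lower GFP even with no designed cI target, so inducing RFP might raise GFP and your allowance would have the wrong sign. The evidence comes from one E. coli strain and the effect is not universal, so you need to check it in P. putida.

1. Tabulate all intermediate regulators for darkness, red, blue and both. Provisionally expect reduced GFP wherever cI is high.

2. Check whether the blue module also uses cI. Two such inverters share a repressor pool and behave as an AND gate, with either output needing both lights for strong expression. An inverter-free red module is a better starting point for independent control.

3. Measure both colors in the combined strain across both light intensities, including zero. If you pulse, multiply peak intensity by the fraction of time on. Sample dim red, since half-maximal responses can occur around 1–2 µW/cm². Strong blue may activate the red sensor too.

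4. At fixed inducing blue, calculate R = GFP(red on) / GFP(red off), using background-corrected fluorescence per OD. Above one suggests repressor-associated suppression, and below one suggests RFP burden. Near one means either independence or opposing effects cancelling.

5. Repeat with the same red sensor and no inverter. If GFP stops depending on red, the inverter is implicated. This reverses the RFP response and can reduce its maximum roughly sevenfold, so the load is not matched.

6. For more detail, try two checks that remain unproven. Deleting RFP while keeping the inverter should remove reporter burden but retain suppression. A DNA-binding-defective cI would test whether binding is needed or the effect is indirect.

Measure again when the pigment enzymes go in, because burden may dominate with costly outputs.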